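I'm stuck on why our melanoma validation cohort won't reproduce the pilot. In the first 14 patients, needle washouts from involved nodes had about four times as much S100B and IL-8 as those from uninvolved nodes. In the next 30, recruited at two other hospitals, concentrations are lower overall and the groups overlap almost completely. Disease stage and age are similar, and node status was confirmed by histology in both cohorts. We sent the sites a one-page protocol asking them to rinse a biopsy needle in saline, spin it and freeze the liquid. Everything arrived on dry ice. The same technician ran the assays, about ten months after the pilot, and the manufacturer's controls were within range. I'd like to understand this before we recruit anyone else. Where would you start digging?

I'd start with how the two hospitals actually collected the washouts, especially the saline volume. Larger, variable volumes would lower concentrations and blur the groups. Have each site and the pilot collector demonstrate their method, including needle type, suction, passes, whether material was expelled for diagnosis first, tubes, spin and time to freezing. Ask which pass and flush they kept. Later flushes are weaker, and with fine needles and no suction, a clean-looking first pass can give lower, more variable protein recovery than the second. That's uncertain in melanoma nodes, so compare both passes in a few patients if practice differed.

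Meanwhile, plot results by site and measure total protein and hemoglobin in both cohorts. If protein is low and normalizing restores separation, dilution or poor yield is likely, though blood can distort that correction. If protein is similar, look at processing. Delays can degrade analytes, while cell lysis in the pilot could have raised both markers.

Next comes assay drift, since kit controls can pass despite a lot change affecting saline samples. Run remaining pilot aliquots alongside validation samples on one plate, with spike recovery and dilution checks. If the pilot values hold, the assay is largely cleared. If they fall, suspect the lot or storage.

Before recruiting again, supply prefilled low-binding tubes matching the pilot volume, specify the needle, dedicated passes and which pass to assay, and keep each first flush separate. Require chilling, spinning and freezing within an hour. Review the first five samples per site.

If the groups still overlap with matched collection, the pilot probably overestimated the effect, which happens easily with 14 patients. That alone wouldn't readily explain lower concentrations overall.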